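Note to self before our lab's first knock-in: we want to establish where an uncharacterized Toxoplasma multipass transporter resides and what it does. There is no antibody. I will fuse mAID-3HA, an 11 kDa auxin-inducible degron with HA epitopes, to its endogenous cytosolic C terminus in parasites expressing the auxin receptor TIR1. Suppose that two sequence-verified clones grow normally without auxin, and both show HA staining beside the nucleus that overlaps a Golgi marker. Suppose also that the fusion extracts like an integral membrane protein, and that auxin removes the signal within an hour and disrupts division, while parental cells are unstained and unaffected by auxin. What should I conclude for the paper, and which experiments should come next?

Your auxin comparison and your localization rest on different controls, so take them separately. Auxin toxicity fails as an explanation because the parental cells are unaffected, and a stray mutation is unlikely to make two clones auxin-sensitive. The degron could drag a binding partner to destruction, but nothing here points to that. Loss of the transporter very probably disrupts division.

For location, unstained parents exclude antibody background, and the extraction argues against a clipped, soluble tag. However, the comparison you need is between tagged and native protein, and you never see the native one. Both clones carry the same 11 kDa addition on a cytosolic tail, where membrane proteins often keep their sorting signals. A transporter bound for the surface or a later compartment normally passes through the Golgi, so a fusion that leaves slowly could accumulate there while still extracting as a membrane protein.

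Does normal growth rule that out? Since depletion harms division, enough fusion must be working somewhere. But a small, faint pool at the true destination could support growth while most of the protein sits in the Golgi. Auxin would remove both pools, because the degron faces the cytosol in each. Losing the Golgi signal and then losing division therefore does not show that the protein works there. Golgi residence remains plausible, but tag-induced retention predicts every result you list.

I would next make an endogenous line with a single small epitope at a different position, such as a poorly conserved loop, leaving the C terminus untouched. Confirm that it grows normally, and image it beside the degron line with the same Golgi marker. Agreement would make me fairly confident of residence. Disagreement would need resolving before you chose compartment-specific assays or candidate substrates. Meanwhile, use your existing clones to find the earliest defect after auxin addition.

For the paper, write that the protein is an integral membrane protein required for normal division, and that its C-terminal fusion localizes to the Golgi region. Call it a Golgi transporter only once the differently tagged version agrees.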